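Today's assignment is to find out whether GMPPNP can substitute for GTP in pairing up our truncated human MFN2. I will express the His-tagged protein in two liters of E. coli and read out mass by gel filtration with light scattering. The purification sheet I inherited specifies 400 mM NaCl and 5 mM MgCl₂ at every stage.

Following that sheet would give me mostly ready-made dimers holding E. coli nucleotide, and I could wrongly credit them to GMPPNP. I need to start from empty monomers. I will therefore cross magnesium off every early buffer, raise NaCl to 1 M for lysis and Ni-NTA, and dialyze overnight at 800 mM. Only my final gel-filtration buffer gets 5 mM MgCl₂ and 150 mM KCl. Neither ligand goes in until untreated protein measures about 50 kDa and a denatured portion shows no GDP or GTP on HPLC.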